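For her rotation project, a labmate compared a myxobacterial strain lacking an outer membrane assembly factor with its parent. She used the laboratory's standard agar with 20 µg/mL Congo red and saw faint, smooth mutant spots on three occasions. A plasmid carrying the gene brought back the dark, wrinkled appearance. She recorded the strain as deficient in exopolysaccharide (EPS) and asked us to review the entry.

Reading faint spots as low EPS assumes that the dye leaves growth unaffected, yet this concentration can inhibit envelope mutants. The plasmid could simply be restoring resistance.

She should plate dilutions of each strain with and without Congo red, divide the viable count with dye by that without, and compare these ratios. She should also stain separately with calcofluor white and trypan blue, checking for similar growth and including an EPS-negative control. If survival drops but both stains look normal, the entry should read "Congo red sensitive, with no detectable EPS defect."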